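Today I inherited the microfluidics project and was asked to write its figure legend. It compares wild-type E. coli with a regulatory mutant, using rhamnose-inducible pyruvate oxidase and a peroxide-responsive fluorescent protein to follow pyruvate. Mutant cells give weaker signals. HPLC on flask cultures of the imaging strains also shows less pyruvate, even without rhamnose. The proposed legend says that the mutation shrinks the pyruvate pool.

I can't justify that legend yet. The oxidase consumes pyruvate, and omitting rhamnose may still leave enough enzyme to affect the two backgrounds unequally. HPLC on the imaging strains shares that problem. The mutation alone might even enlarge the pool.

I'll grow both backgrounds with empty vector beside the induced and uninduced imaging strains, measure pyruvate per biomass by HPLC, and compare mutant-to-wild-type ratios. Whether pyruvate sensors actually cause reversals is unknown to me, so the empty-vector ratio will decide. Meanwhile, the legend must specify cells carrying the sensor.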